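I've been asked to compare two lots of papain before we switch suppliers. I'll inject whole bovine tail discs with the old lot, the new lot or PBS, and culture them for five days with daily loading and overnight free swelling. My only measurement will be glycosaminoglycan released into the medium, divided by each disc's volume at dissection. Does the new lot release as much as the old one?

If I were judging hydration, I'd want day 0 discs. Control outer annulus can swell in culture, making papain-treated tissue seem dry, and because labs get different results I'd have to check ours.

But my denominator is fixed before culture starts, so water gained later never enters the calculation. I'll multiply concentration by medium volume at each collection, add up the amounts and divide by initial disc volume. PBS discs supply the background release. I'll subtract that within each animal and compare the lots using just the three cultured groups.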